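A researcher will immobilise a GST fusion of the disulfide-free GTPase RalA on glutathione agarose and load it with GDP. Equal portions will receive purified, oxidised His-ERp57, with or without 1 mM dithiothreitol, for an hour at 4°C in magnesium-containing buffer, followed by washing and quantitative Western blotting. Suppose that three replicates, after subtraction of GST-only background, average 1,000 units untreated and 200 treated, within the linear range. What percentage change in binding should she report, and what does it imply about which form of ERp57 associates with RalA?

In this pull-down, GST holds RalA on the beads by binding noncovalently to immobilised glutathione, and the Western signal measures the ERp57 that remains with RalA after washing. ERp57 has two thioredoxin-like CGHC active sites, each carrying a disulfide in the oxidised protein. Dithiothreitol converts these to dithiols, so the experiment compares oxidised with largely reduced ERp57.

Dithiothreitol also reaches the bait, and would lower capture if it damaged RalA or stripped it from the beads. There is no plausible route to either here. RalA has no disulfides to break, its GDP is stabilised by magnesium in both portions, and dithiothreitol at 1 mM neither displaces GST from glutathione nor cleaves the linkage to the agarose. It is a routine ingredient of GST binding and GTPase buffers. With equal portions of bait and only purified proteins present, ERp57 is the component that reduction changes.

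The values are background-corrected and within the linear range, so they can be compared directly:

Percentage change = (200 − 1,000) ÷ 1,000 × 100 = −80%.

She should report an 80% decrease in binding with dithiothreitol, equivalent to a fivefold drop, together with the variation among her three replicates. This implies that GDP-bound RalA associates preferentially with the oxidised form of ERp57.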